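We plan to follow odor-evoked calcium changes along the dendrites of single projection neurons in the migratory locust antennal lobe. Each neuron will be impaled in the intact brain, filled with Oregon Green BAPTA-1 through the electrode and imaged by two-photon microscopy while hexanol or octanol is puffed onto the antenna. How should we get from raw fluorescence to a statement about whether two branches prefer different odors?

Begin with where the light comes from. The fluorescence of a branch can be written as F = B + N × q(Ca), where B is background, N is the amount of active dye in the imaged cytosol, and q is the detected brightness per unit of dye, which rises with calcium. A response therefore has the size N × Δq, and it is visible only if N is large enough.

That requirement matters when cultured migratory locust neurons are bathed in acetoxymethyl (AM) ester dyes. Several common ones give little usable cytosolic signal there, so such cultures call for Cal-520 AM and an ionophore check. Your indicator, however, enters through the electrode in its active form. Injection bypasses AM loading, and Oregon Green BAPTA-1 delivered this way gives usable signals in these very neurons. The standard analysis follows from the equation.

1. Let the dye spread until resting fluorescence in the branches is steady, so that N is nearly constant within a trial.
2. Present both odors and a solvent blank several times in mixed order, recording a baseline before each puff.
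3. Correct for movement, outline each branch and estimate B from nearby unfilled tissue.
4. Average the baseline frames to obtain F0, and calculate ΔF/F = (F − F0)/(F0 − B). Substitution gives Δq/q0, where q0 is the resting brightness. Because N cancels, a thick branch does not seem more responsive merely for holding more dye.
5. Average ΔF/F over a fixed response window and subtract the response to the blank.
6. For each branch, take the hexanol response minus the octanol response. Differences of opposite sign that hold across repeats indicate different preferences.

Go ahead with injected Oregon Green BAPTA-1, and repeat the branch comparison in neurons from several animals.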